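To build a spider family tree, one needs many genes from each species. I read that RNA can provide them even after years in 95% ethanol on a shelf, probably because dehydration slows breakdown, and because fragments suffice. What strikes me as general is that a badly treated specimen may retain the little that a detector requires.

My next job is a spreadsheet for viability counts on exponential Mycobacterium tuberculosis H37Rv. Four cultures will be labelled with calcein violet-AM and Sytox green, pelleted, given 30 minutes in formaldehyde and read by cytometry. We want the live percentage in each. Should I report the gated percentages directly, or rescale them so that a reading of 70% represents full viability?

Rescaling builds in a processing loss that nobody has measured, and such guesses tend to undersell what persists. Fixation is my version of the years on the shelf, and calcein is my RNA. With that correction, an ageing culture at 70% would look perfect, while a healthy one would score around 130%.

I'll report directly. Spiders can't tell me the baseline, but one laboratory's experience with this strain does: about 90–95% calcein-only and 0–5% Sytox-only, fixation included. I'll shape the live gate around the stained, untreated population, taking in its Sytox background. Any value near 70% will prompt a look at the gate and the culture's age.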